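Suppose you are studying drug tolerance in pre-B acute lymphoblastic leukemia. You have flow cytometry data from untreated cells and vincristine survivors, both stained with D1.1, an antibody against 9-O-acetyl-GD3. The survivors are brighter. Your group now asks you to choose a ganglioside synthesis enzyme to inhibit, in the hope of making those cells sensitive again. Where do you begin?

Begin by checking that the lipid actually rose. D1.1 binds sugars, and in pre-B leukemia lysates it detects numerous proteins, including a band around 100 kDa attributed to sialylated nucleolin and another around 75 kDa. Even 9-O-acetyl sialic acid on proteins can withstand blotting. Brighter cells could therefore mean more glycoprotein, more ganglioside or both. Blot both populations, since the known pattern comes largely from one line, and compare their lipids by mass spectrometry, avoiding alkaline treatment. Choose your enzyme only once the lipid measurement supports it.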